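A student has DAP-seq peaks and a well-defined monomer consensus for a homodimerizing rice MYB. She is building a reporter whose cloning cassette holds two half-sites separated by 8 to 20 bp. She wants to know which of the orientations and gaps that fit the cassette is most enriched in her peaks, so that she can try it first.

Question 1: What is the standard analysis, and where can it fail?

One counts pairs of consensus matches by orientation and gap. This can miss sites whose halves overlap or lie about 0–1 bp apart, because one half may then prefer different bases. Such sites call for learning the whole motif and testing the altered half.

Question 2: Does that weakness affect her choice?

It does not. Every arrangement she can build has a gap of at least 8 bp. Halves that far apart are expected to keep the monomer's preference, so pair counting suits her question and she needs no new motif discovery.

Question 3: How should she proceed?

She should count direct, inverted and everted pairs at each gap from 8 to 20 bp. She then divides each count by its expectation in a background preserving monomer abundance, so that plentiful single sites do not mimic a preference. She picks the most enriched arrangement with ample counts, confirms dimer binding by gel shift against a single-site probe, and clones it.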